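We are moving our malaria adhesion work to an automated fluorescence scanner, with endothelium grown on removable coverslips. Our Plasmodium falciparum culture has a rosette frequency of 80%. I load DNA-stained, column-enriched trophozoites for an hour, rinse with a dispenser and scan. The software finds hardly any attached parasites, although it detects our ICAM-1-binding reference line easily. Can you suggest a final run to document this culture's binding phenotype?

Calling this culture a nonbinder could mistake lack of contact for inability to adhere. Column-enriched rosetting parasites aggregate with each other, while intact rosettes probably mask the infected cell. Your dispenser may then remove whatever does attach. A scanner cannot recover either loss.

Skip the column and start with synchronized rings, which settle before they display PfEMP1. Prepare them at 1% hematocrit and 5% parasitemia in endothelial medium lacking heparin. Coculture overnight at 37°C under 5% CO₂, using pilot smears to confirm growth into pigmented trophozoites.

Next, prop each coverslip cell side down in warm, bicarbonate-free RPMI at pH 7.2. Allow 30 minutes for gravity to clear loose cells. Fix and apply the DNA stain afterward, checking your fixative because glutaraldehyde fluoresces. Scan at least ten preset fields, adding more if binding is patchy, and report infected cells per mm².

The evidence is narrow and laboratories disagree, so test both starting stages with identical washes, including nonrosetting positive and negative controls. Confirm by immunostaining that attached cells carry the rosetting variant.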